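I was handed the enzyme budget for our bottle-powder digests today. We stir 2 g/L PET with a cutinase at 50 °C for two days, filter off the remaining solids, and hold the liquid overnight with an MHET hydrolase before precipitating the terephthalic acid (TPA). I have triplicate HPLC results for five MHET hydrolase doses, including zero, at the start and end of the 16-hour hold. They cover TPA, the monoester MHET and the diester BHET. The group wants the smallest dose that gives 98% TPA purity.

Can I choose a dose from one endpoint? I would hesitate if the two enzymes were working on the plastic together. A free MHET hydrolase can slow depolymerization from the start, even at low doses, while its removal of inhibitory MHET pays off only later. Conversion can then fall with dose at 24 hours and peak at an intermediate dose around 48. Labs disagree about this, so for a shared pot I would check our pair against a cutinase-only time course.

Our solids, however, are filtered off before the second enzyme goes in. Depolymerization is already over, and no dose can change how much PET was broken down. An ordinary endpoint comparison answers the question, so here is my plan.

1. I will convert the peak areas to molar concentrations, using a separate standard curve for each compound and correcting for dilution.
2. I will check that TPA + MHET + BHET stays constant across the hold. Ester cleavage only moves material within that sum, so a change would send me looking for evaporation, precipitation, soluble oligomers or a calibration error.
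3. I will calculate purity as TPA / (TPA + MHET + BHET) for every replicate at 16 hours. The zero-dose samples will show what happens without the added enzyme.
4. I will plot purity against dose and take the lowest dose that clears 98% by more than the replicate scatter. If none does, I will see which ester remains before ordering more enzyme, since an MHET hydrolase may do little to BHET.
5. I will confirm that dose on a fresh filtrate, preferably one at the high end of our usual MHET range.

Sixteen hours is our real hold time, so the measurements I already have are the right ones for making the choice.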